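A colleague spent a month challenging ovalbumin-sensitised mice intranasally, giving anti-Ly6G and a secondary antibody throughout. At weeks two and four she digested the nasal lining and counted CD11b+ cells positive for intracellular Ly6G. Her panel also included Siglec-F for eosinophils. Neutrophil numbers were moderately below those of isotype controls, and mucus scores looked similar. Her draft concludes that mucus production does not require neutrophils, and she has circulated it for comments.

The conclusion is premature. Extended treatment can nearly eliminate nasal Siglec-F+ neutrophils while leaving many Siglec-F− ones, so her moderate drop does not reveal what she tested. She should regate the neutrophils on Siglec-F and report, for both subsets at both weeks, 100 × (1 − mean treated count / mean time-matched isotype count). Any population that survived remains a candidate driver of mucus production. Reports of this unevenness are few and conflicting, and it may not apply to allergy, so she needs to look for it in her own files.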